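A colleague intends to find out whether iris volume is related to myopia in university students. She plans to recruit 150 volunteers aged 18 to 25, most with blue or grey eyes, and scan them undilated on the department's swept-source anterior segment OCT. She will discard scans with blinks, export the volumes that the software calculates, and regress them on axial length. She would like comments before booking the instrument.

The plan needs a look at the outlines before export. In older adults, the CASIA SS-1000 with software V.7J.8 routinely cuts off the iris root and pupil margin on clear scans. Its iris volumes average 7-10% below expert tracing, by amounts that differ widely between eyes, although chamber volume is only about 1% high. Discarding blinks would not catch this. Pigment may contribute, but so might the software's boundary rule, so pale young eyes need checking too.

She should inspect the root and pupil margin in every eye. Two readers should also independently correct about 10 eyes, covering narrow and wide angles. On every slice, they extend the iris to the ciliary body junction and pupil margin, move the angle recess to the apex, fix stray posterior iris and anterior lens borders, and then recompute.

If the change matters for her regression and clearly exceeds the readers' disagreement, she should correct all 150 participants' scans. If it is negligible, she can use the exported values. If the readers differ by as much as they correct, she should report iris volume as uncertain.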